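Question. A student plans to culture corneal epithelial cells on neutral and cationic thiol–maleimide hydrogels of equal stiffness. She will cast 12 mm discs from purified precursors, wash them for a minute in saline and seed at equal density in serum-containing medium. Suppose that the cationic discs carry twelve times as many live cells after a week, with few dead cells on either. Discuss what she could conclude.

Model answer. The materials receive almost no cleaning once formed, so each is tested along with anything that failed to join it. Where such impurities are inhibitory, a property that counters them can be misread as a requirement.

In the related thiol–acrylate gels, brief rinsing can leave glioblastoma colonization suppressed, probably by leachable residues, unless the gel is highly cationic. The same may be happening here, which would make the neutral count misleadingly low. The scarcity of dead cells is no reassurance, since unattached cells are lost in washing.

She could conclude only that charge helps on gels prepared this way. To go further, she should dialyze finished discs of both types for several days in water changed daily, and seed them alongside briefly washed discs, disinfected identically. She should then compare cationic-to-neutral density ratios. A fall from twelve toward one, driven by better growth on neutral discs, would show that a cationic network is unnecessary.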